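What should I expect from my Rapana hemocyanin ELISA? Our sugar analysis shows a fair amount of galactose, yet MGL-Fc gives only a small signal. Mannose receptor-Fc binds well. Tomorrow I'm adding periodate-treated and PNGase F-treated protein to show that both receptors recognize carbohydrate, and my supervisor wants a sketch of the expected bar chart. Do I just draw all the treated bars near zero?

No. Draw both treated mannose receptor bars lower, the PNGase F bar for MGL about level with native, and the periodate bar for MGL higher.

Your clue is weak binding despite available galactose in the composition, which suggests that potential ligands are hard to reach. Periodate damages sugars with vicinal diols, but 3-substituted galactose and GalNAc escape and may end up more exposed. PNGase F also does an incomplete job, leaving O-glycans and core α1-3-fucosylated N-glycans behind.

Pencil that taller bar in lightly. It rests on limited evidence from other hemocyanins, and exposure is only a plausible cause. A periodate titration beside a mock reaction will show what yours does.

If the bar does go up, check that your other Fc fusions don't rise with it and that MGL ignores an oxidized, normally nonbinding glycoprotein. Real lectin binding should also survive reduction of leftover aldehydes and fall with EDTA or free GalNAc. In the caption, say the glycans were partially modified, and don't call the remaining signal carbohydrate-independent.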